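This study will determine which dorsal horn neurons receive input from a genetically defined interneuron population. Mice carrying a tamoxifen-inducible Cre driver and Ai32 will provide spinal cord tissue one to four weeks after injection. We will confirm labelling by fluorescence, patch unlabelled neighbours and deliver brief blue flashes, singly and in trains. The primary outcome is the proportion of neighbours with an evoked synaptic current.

Pooling all animals would underestimate connectivity, because fluorescent cells may stay below threshold a week after induction. The primary analysis will therefore require at least three weeks since tamoxifen, matched across groups. That interval rests on one line, so we will check it by plotting peak photocurrent (−70 mV, 500 ms light) against days since injection. We will also measure spike probability and jitter from rest at 0.1, 2 and 10 Hz under our mapping light. Silent neighbours will count as negatives only at intervals and rates that reliably fire labelled cells.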